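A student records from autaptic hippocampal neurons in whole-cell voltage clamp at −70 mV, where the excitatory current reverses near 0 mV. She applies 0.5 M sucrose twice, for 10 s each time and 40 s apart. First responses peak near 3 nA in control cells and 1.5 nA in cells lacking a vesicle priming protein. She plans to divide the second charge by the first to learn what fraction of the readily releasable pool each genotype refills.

**Question 1. Would complete refilling guarantee a ratio of one?**

No. Sucrose can itself raise access resistance, perhaps twofold by the second pulse. That size rests on little evidence, so she must measure her own. With higher resistance, large currents lose more driving force, and the second response shrinks even if release is identical. A reproducible artifact can still give tightly clustered ratios.

**Question 2. What should she measure and calculate?**

Most importantly, she should deliver a 5 mV hyperpolarizing step about 100 ms before each pulse. Step size divided by peak capacitive current estimates access resistance. Checks at the beginning and end alone can miss a reversible rise. She should compensate where stable, fix exclusion limits beforehand, and report both resistances and their ratio for each genotype.

Next she calculates each voltage error, I × R, from the current and uncompensated resistance. If this is appreciable against the driving force V, she corrects every point as I/(1 − I × R/V), using magnitudes, then subtracts the steady state and integrates. This is a sensitivity analysis, since it assumes a linear conductance and ignores dendritic errors and resistance changes within a pulse.

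She also plots recovery against I × ΔR, the first peak times the rise in uncompensated resistance. If recovery falls, she tests whether partial block with a slowly dissociating receptor antagonist raises it.

**Question 3. Do equal resistance changes cancel between genotypes?**

They cancel only partly. With full refilling, the peak ratio is about 1/(1 + I × ΔR/V). A hypothetical rise from 7 to 14 MΩ gives 0.77 in controls and 0.87 in mutants, although charge usually suffers less. She should compare identically recorded groups, confirm similar resistance changes, weigh this size bias, and report relative recovery of sucrose-evoked charge at 40 s. An absolute fraction also requires complete depletion and no lingering desensitization.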